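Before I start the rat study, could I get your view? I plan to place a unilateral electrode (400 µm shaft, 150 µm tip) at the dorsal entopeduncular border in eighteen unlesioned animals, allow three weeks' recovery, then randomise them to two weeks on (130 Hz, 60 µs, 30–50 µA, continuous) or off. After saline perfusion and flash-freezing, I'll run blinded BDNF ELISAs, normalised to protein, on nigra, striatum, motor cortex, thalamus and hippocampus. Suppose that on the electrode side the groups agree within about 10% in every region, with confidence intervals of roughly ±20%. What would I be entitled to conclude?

My first thought is whether the electrode track could move BDNF by itself, since brain injury does. But both groups carry the same implant for the same time, so that contribution is shared. To mask stimulation, it would have to hold BDNF near a ceiling, or swamp the signal, in all five regions. You're collecting tissue five weeks after surgery, well past the acute response, and a narrow scar makes up little or none of each sample. I don't see that changing your comparison.

What sets the strength of your claim is the precision. With about nine rats per group, an observed difference of 10% and an interval of ±20% allows a true change of up to roughly 30% in that direction. So you can exclude a 50% rise or a doubling, while a 15% shift remains possible.

You're entitled to conclude that two weeks of entopeduncular stimulation at these settings produced no detectable change in BDNF protein in those five ipsilateral regions of unlesioned rats, and that effects larger than about 20–30% are unlikely.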